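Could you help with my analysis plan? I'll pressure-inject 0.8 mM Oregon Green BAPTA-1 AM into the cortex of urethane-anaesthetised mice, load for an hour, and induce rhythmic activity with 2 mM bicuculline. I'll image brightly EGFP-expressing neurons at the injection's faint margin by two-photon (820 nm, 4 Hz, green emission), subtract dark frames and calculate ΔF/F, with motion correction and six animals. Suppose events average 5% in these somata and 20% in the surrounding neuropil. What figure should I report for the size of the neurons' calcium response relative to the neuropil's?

The tempting calculation is 5/20, or one quarter, but it requires both baselines to consist of comparable indicator fluorescence. EGFP, besides marking the cells, emits in the same green band as Oregon Green BAPTA-1. Excitation at 820 nm favours the dye but still excites EGFP appreciably. Dark subtraction leaves this light in place, so the somatic ΔF/F equals the dye's own ΔF/F multiplied by the dye's share of the baseline.

If EGFP supplied half the baseline, the 5% would really be 10%. If it supplied three quarters, the somata would match the neuropil, assuming little EGFP there. Choosing bright EGFP cells where loading is faint makes shares this large entirely plausible, so the error could account for the whole apparent difference.

Bicuculline adds a second complication by synchronising the surrounding tissue. Neuropil fluorescence falling within the axially elongated focus will rise with each event, and a contribution equal to a quarter of the somatic baseline would give 5% in a silent cell. That is a substantial share for a bright soma, so contamination is more likely to explain part of the signal than all of it. Intense activity can also acidify neurons and dim EGFP. This is probably secondary for brief events, but even 1–2% dimming would matter against a 5% response.

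No relative calcium response should be reported from these numbers. The value 0.25 is only a ratio of raw fractional fluorescence changes, and it probably understates the neurons' relative indicator response, possibly severalfold. The cleanest remedy is a red cell marker, or a red calcium indicator separated from EGFP. Alternatively, each cell's EGFP contribution could be measured before loading, or by calibrated two-wavelength unmixing, and subtracted from the baseline, with neuropil correction and better-loaded cells. Even then, the result should be described as relative indicator ΔF/F, since resting calcium and dye saturation can differ between compartments.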